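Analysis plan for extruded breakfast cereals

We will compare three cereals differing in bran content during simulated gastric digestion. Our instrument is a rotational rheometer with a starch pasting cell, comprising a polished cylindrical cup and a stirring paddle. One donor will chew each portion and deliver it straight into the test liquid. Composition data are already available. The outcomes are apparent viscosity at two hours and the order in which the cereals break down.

The cell will be fitted with baffles before data collection. Against a polished wall, a cohesive bolus can simply travel with the paddle, delaying breakdown and giving readings that poorly reflect the digest. Replication cannot remove that error. We will keep the paddle at full size, because a wider gap would probably let the lump ride more easily.

1. We will measure the clearance and attach three thin vertical plastic strips, 120° apart, leaving about 1 mm. Strips of 1 × 1 × 50 mm suit a Rapid Visco Analyser with its 1.9 mm gap, and we will adapt these dimensions. We will verify free rotation and attachment in warm acid.
2. Because transfer to this cell is unproven, we will inspect a pilot for riding lumps and jamming by hard particles. A smooth trace will not count as proof of breakdown. Baffles and speed will be adjusted if needed, then fixed.
3. We will discard the donor's first three boluses and determine bolus dry matter for each cereal.
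4. For each 25 ml of working volume, bolus mass in grams will be 3.1 divided by the dry matter fraction. We will add water to 25% solids, then an equal amount of gastric fluid, including pepsin and acid to reach pH 3.
5. Triplicates will run in random order at 37 °C for 120 minutes, at 120 rpm unless the pilot requires otherwise, with readings every second from the start.
6. Digests will be neutralised with bicarbonate and wet-sieved that day on meshes from about 3 mm to 0.25 mm.

Final baseline viscosity will be treated as comparative, since baffles change the calibrated geometry. Spikes probably represent fragments caught in the gap, so we will use the time they cease in the raw trace to rank disintegration qualitatively. We will not infer fragment size or number from them.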